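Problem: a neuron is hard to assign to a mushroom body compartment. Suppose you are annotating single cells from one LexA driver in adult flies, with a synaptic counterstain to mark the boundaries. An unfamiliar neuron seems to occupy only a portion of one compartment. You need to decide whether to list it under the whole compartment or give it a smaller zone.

Most people would image more brains and pick the brightest cells. That shows whether the shape recurs, but every added brain carries the same driver and any distortion that comes with it. In the fan-shaped body, at least one split-GAL4 line shows partial arbors, and types that are complete in other lines are said to stop short in it. Whether your LexA driver does anything similar has to be tested.

Search your existing stacks for known types that fill their compartments. Measure single-cell extent relative to compartment size, and do the same for those types in an unrelated line, with a matching reporter and several brains each. If yours fall short, the unfamiliar cell may also be larger than it looks. If they match, a driver-wide fault is unlikely.

Whatever the result, or if no known types are labeled, look for your cell with another driver. Failing that, use an electron microscopy reconstruction.

For now, record the driver and cell count, carry both assignments through your analysis, and create the smaller zone only when a separate source shows it.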